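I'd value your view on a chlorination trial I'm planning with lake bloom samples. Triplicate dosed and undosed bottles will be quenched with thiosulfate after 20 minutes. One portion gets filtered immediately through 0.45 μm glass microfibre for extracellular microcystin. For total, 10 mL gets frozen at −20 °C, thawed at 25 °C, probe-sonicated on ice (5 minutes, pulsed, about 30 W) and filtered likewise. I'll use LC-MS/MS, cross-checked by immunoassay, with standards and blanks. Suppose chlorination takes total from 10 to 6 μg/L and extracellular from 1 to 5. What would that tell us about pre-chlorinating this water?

Let's put the mass balance on the board. Without chlorine, we have 10 μg/L in total and 1 outside the cells, leaving 9 cell-bound. With chlorine, we have 6 in total and 5 outside, leaving 1 cell-bound. So 8 μg/L has left the cell-bound pool, of which a net 4 appears in the water and 4 has disappeared.

Could our preparation have caused that disappearance? Microcystins are robust cyclic peptides that tolerate freezing and thawing well. Sonication makes some radicals, but a few pulsed minutes on ice should destroy little, and glass fibre retains little dissolved toxin. Both sets of bottles also get the same treatment, so we would need an extra 40% loss in the dosed samples alone, after the chlorine has been quenched. That is implausible, and their processed total still exceeds their directly filtered value.

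We might instead fail to open every cell. Freezing followed by sonication should open most, and any shortfall would be greater in the undosed bottles, making us slightly underestimate destruction. Neither concern touches the fivefold extracellular rise, since those portions are filtered straight away.

We should also remember that LC-MS/MS tracks the parent toxins, while the immunoassay may recognise some chlorination products. A somewhat higher immunoassay result would fit with that and would not overturn the balance.

So we would conclude that, at this dose and 20 minutes of contact, chlorine releases toxin faster than it destroys it. Total microcystin falls by 40%, but dissolved microcystin rises fivefold, from 10% to about 83% of the total. That is a poor trade ahead of coagulation and filtration, which remove cells well but dissolved toxin poorly: they would now pass about 5 μg/L instead of about 1. For this water, we should remove intact cells before chlorinating, or demonstrate that greater chlorine exposure or activated carbon deals with the released toxin.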